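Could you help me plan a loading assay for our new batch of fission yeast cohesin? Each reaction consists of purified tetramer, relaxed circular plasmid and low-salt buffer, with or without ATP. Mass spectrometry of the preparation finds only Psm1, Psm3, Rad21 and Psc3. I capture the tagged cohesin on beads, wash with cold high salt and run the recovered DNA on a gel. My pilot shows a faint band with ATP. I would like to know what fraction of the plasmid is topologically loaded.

Your cold washes are suitable for this. They overestimate loading when nucleotide-bound cohesin and its loader form a gripping intermediate, particularly if hydrolysis is blocked. DNA then sits in a channel between the loader and Smc3, where a circle survives cold salt without having entered the main ring. Clearing that state takes a long incubation in warm, concentrated salt. Your reactions contain no Mis4 loader, so the channel cannot form, and you can use the standard procedure.

1. Set up matched reactions with and without ATP, plus one without cohesin to reveal DNA sticking to the beads. Keep a known fraction of each as input.
2. Stop the reactions in cold buffer containing 750 mM NaCl, and capture cohesin at 4°C.
3. Wash cold, once with 750 mM NaCl and three times with 500 mM NaCl, for a few minutes each. This removes DNA held only by electrostatic contacts.
4. Rinse in about 100 mM NaCl and elute. Check a small portion for equal cohesin recovery, then deproteinize the rest.
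5. Run the DNA beside a dilution series of the input. Divide recovered DNA by input DNA, correcting both for the fractions put on the gel, and compare the result with the no-nucleotide value.
6. Prepare a duplicate set of washed beads for the topology test. Treat half with a restriction enzyme that cuts the plasmid once and half with buffer alone. Wash with high salt, and examine both the beads and the released material. Encircled DNA should slide off after cutting, while uncut circles should stay.

Loading without the loader is inefficient, so a faint band is unsurprising. Make sure your input standards extend low enough to bracket it, and repeat with independent reactions. You can report the signal that exceeds background and is released by cutting as topological loading.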